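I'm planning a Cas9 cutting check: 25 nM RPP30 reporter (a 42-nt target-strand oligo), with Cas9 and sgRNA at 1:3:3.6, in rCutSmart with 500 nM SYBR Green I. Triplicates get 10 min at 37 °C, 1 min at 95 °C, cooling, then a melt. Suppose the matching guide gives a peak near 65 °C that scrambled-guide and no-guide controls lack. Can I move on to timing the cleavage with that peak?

I need to work out what would be melting in that tube. As described, the reporter is a single target strand, so its obvious pairing partner is the matching guide, present at 90 nM against 25 nM DNA. Heating to 95 °C denatures Cas9 and releases the guide, most of which will survive that minute. On cooling, its spacer can anneal to the reporter and form a roughly 20-base-pair RNA:DNA hybrid. SYBR Green I can report such hybrids, though less brightly than duplex DNA, and 65 °C is a plausible melting temperature in this magnesium-containing buffer.

That would happen whether or not anything was cut. The scrambled guide cannot pair and the no-guide tube has no partner, so both controls would lack the peak even with completely dead enzyme.

I also wonder how much cutting to expect. Cas9 normally recognizes a double-stranded PAM, and it cuts a bare target strand much more slowly. Any product would still retain about 17 bases complementary to the guide, so it could give a similar hybrid peak at a somewhat lower temperature. Peak presence alone would not distinguish the two.

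So I would not start timing with this peak, because it most likely reports guide annealing and would be nearly full-sized at time zero. I would first run matching guide plus reporter without Cas9, and with dCas9 or preheated Cas9, expecting the peak to persist. Then I would anneal the complementary strand to make a PAM-containing duplex and compare intact and synthetic cleaved standards, each containing guide and inactivated enzyme and given the same heating. Once a melt feature tracks cleaved fraction, and a denaturing gel with labelled reporter confirms the cut, I would use that feature for the time course.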